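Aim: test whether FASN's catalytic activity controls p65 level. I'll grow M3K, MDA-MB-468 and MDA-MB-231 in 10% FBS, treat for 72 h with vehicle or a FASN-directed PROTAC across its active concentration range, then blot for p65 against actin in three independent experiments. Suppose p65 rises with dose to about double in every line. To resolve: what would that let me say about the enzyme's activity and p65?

A PROTAC removes the whole FASN protein, so palmitate synthesis disappears together with any binding or scaffolding functions. Either loss could double p65. Dose dependence and agreement across three lines cannot distinguish them, because both follow the extent of degradation.

The compound also engages an E3 ligase and may degrade other proteins or displace that ligase's normal substrates. This is less likely than a FASN-dependent effect, but vehicle alone does not control for it. Among the routine ingredients, the solvent is matched, while serum supplies lipids that cushion the loss of synthesis. That could shrink a response to lipid shortage but would hardly create the rise.

Provided FASN depletion is confirmed, the result would show that a FASN degrader raises p65 about twofold, consistent with FASN restraining p65 abundance. It would not establish that catalytic activity is responsible. That requires a non-degrading inhibitor such as TVB-2640, with lipid synthesis shown to fall while FASN protein remains, or rescue with degrader-resistant wild-type versus catalytically dead FASN. A rise with the inhibitor, or rescue by wild-type alone, would implicate catalysis.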